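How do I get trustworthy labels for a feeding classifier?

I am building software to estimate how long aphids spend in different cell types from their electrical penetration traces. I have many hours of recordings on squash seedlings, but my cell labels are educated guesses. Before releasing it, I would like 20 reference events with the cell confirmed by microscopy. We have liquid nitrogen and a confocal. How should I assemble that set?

Best answer: Most people would wait for the event and douse the aphid with nitrogen. That tends to wash the animal away and drag its stylets out, leaving you a trace with nothing to label it by.

Let the leaf take the impact. Secure the leaf and tether to one rotatable holder, settle the aphid on the underside, and turn it to hang below. Pour on the top face during the event, still recording. Cover immediately with powdered dry ice, then cut the leaf into 95% ethanol for at least two days at −78.5 °C and one at −20 °C. Warm it slowly before dissecting and staining. Examine leaves without aphids too, as the stylets often stay behind.

Only a third to a half of freezes will keep their stylets, so 20 labels means at least 40 to 60 attempts, plus spares for dissection. Accept a label only when the waveform lasted until freezing and the tips lie in an identifiable cell.

The shielding advantage is unquantified and comes from small aphids on thin melon leaves, so check retention and preservation on squash first.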